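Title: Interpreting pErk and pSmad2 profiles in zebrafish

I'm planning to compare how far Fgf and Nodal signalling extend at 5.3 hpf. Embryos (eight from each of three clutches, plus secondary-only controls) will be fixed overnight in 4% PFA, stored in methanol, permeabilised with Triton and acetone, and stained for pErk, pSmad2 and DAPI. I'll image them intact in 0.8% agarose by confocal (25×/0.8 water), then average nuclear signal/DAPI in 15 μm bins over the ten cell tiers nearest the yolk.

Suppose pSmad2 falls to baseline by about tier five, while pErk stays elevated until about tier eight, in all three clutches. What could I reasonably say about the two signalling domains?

At this stage, nuclear pSmad2 at the margin reports Nodal signalling, and marginal pErk mainly reports Fgf signalling. You are comparing where each returns to its own baseline, so the two antibodies need not be equally bright.

With an intact, curved embryo, it is natural to wonder whether optics could create the gap. Light is lost with depth, and yolk scatters and autofluoresces. To explain your result, though, these effects would have to lift pErk specifically in tiers six to eight, or erase pSmad2 there while sparing pErk. Both stains are measured in the same nuclei through the same tissue, and dividing by DAPI removes much of their shared attenuation. The correction is imperfect because shorter wavelengths scatter more, but that would tend to inflate both ratios in deeper nuclei. Ten tiers also span only roughly 150 μm of an embryo about 700 μm across, so the remaining distortion should be gradual and modest. Yolk background would be strongest near the margin, the wrong place to generate a distant pErk shoulder, and your secondary-only embryos show its size. Imaging is therefore an unlikely explanation for the difference.

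Three tiers amount to roughly 45 μm, or about three of your bins, which is comfortably resolved. Seeing the same offset in all three clutches also argues against chance differences in mounting. Plot the profiles by clutch and give each boundary with its spread.

You can reasonably say that, at 5.3 hpf, detectable Fgf/Erk signalling extends about three cell tiers farther from the margin than detectable Nodal/Smad2 signalling. The domains overlap over roughly the first five tiers, while tiers six to eight have elevated pErk with baseline pSmad2. This fits Nodal inducing Fgf ligands that act beyond its own domain.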